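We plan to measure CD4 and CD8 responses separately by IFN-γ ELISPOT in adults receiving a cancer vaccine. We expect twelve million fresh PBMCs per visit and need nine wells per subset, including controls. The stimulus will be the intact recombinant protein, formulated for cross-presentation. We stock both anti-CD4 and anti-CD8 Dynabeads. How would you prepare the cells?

Drawing two assays from one modest sample raises the possibility of using the captured cells as well as those left behind. That saves material wherever the captured cells can respond by themselves. With high-dose 18-mers, CD8 cells on their beads roughly match CD4-depleted PBMCs, probably by presenting peptide to each other. One anti-CD8 separation then supplies both assays, with the unbound CD4 cells given tenfold less peptide.

Your antigen, though, is a whole protein. It must be taken up and processed, so both preparations need their antigen-presenting cells, which stay in the unbound fraction.

Use the conventional design. Divide the PBMCs into two lots of six million, deplete CD4 cells from one and CD8 cells from the other, and discard the beads. At 500,000 starting PBMCs per well, each lot provides twelve wells, which covers your nine.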